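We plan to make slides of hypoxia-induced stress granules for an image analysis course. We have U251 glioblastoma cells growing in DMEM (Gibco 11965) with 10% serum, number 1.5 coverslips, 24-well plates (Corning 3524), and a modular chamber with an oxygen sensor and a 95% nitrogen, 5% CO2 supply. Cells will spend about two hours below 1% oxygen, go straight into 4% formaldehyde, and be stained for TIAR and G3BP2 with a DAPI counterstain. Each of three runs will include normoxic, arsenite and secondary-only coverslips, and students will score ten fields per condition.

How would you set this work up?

The hypoxic coverslips will experience a few things besides low oxygen, and since stress granules respond to many insults, these deserve a look. A pH shift is unlikely to matter, because the supply contains 5% CO2. This DMEM runs slightly alkaline at that level, but equally so in a 5% CO2 incubator. Dry gas could cool or concentrate the medium, though a brief flush followed by sealed incubation at 37°C with the usual water dish should do little of either. Starvation is implausible over two hours in high-glucose medium with serum, and immediate fixation leaves little time for reoxygenation to alter the picture.

The more credible risk is that the sensor reads the gas while the cells sit under liquid. Half a millilitre in these wells is about 2.6 mm deep, and by a rough diffusion estimate it could take 45 minutes to lose enough oxygen. At 300 microlitres, that falls to around 20 minutes. Polystyrene also releases oxygen, but the cells consume some and the glass shields them from the well floor, so special plates seem unnecessary.

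I am less sure what fraction of cells will respond, and it may be well below the arsenite figure. That would still make useful teaching material. Arsenite shows whether the staining works, the secondary-only coverslips reveal nonspecific specks, and requiring both TIAR and G3BP2 in cytoplasmic puncta guards against counting debris.

I would run it as planned, using 300 microlitres of medium in every condition. Keep the normoxic and arsenite coverslips on a second plate seeded from the same suspension, time the two hours from when the sensor drops below 1%, and have fixative ready as the chamber opens. Students can then score their ten fields at common settings, with the three runs as the replicates.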